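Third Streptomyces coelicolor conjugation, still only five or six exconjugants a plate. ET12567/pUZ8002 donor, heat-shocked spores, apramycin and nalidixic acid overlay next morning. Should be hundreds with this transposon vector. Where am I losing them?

My first bet is the mating conditions, although low transposition could look identical. Run pSET152 alongside, using the same donor background and spores. If it gives hundreds or more, the problem is your vector or its donor clone. If both are poor, check these in order:

- Plates matter greatly. Use well-dried mannitol soya flour agar with 10 mM MgCl2 added after autoclaving.
- The donor may be tired or carrying antibiotic. Grow a fresh colony with kanamycin, chloramphenicol and apramycin to an OD600 of 0.4 to 0.6, wash twice, and concentrate tenfold. Use 0.5 ml per mating.
- You may have too few live spores. Use about 10^8, heated at 50 °C for 10 minutes in 2xYT and cooled before mixing. Titre before and after heating.
- The overlay may be early or too strong. Wait 16 to 20 hours at 30 °C, then gently spread 1 ml of water containing 0.5 mg nalidixic acid and 1 mg apramycin. Count after five to seven days.

If only the transposon fails, digest the plasmid to check for rearrangement, retransform verified chloramphenicol-resistant ET12567/pUZ8002, and check whether the transposase needs an inducer. A temperature-sensitive vector must also stay at its permissive temperature initially.

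If you need mutants meanwhile, use tenfold more spores across more plates.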